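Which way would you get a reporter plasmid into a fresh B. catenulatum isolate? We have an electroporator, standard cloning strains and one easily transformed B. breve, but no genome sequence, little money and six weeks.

I would electroporate, using plasmid verified in a cloning strain and then prepared from dam⁻/dcm⁻ E. coli, which is worth borrowing. Restriction is the likeliest barrier, but don't count on B. breve DNA for partial protection. Restriction systems differ even within a species, so another strain's methylation can leave your isolate's sites exposed and sometimes does worse than none, possibly by attracting enzymes that cut methylated DNA. Use B. breve as a donor only if its plasmid beats an equal amount of unmethylated DNA in your isolate.

Spend week one making that prep, confirming that your vector transforms B. breve and finding the lowest antibiotic concentration that stops the isolate growing. A small chloramphenicol shuttle vector, selected at about 3 to 5 µg/ml, is a good start, provided your dam⁻/dcm⁻ host isn't already resistant. Then try this:

- Grow 50 ml anaerobically in MRS with 0.05% cysteine to an OD600 of 0.4 to 0.6.
- Wash twice in ice-cold 0.5 M sucrose with 1 mM ammonium citrate, pH 6, and resuspend in 250 µl.
- Pulse 50 µl of fresh cells with 1 µg of salt-free DNA in a 2 mm cuvette at 2.5 kV, 25 µF and 200 Ω.
- Recover in warm, prereduced medium for three hours at 37°C, plate everything, and incubate anaerobically for three to five days.

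Include B. breve as a positive control, a no-DNA control, and nonselective plates to check survival. If survival is poor, reduce the voltage and oxygen exposure. If cells survive but nothing transforms, try 0.5 to 1% glycine during growth to weaken the wall, and a second replicon.

You only need one good clone. Confirm both plasmid and species by PCR, since a stray B. breve transformant would look like success. Plasmid recovered from that clone should transform the isolate much better.

If you have nothing by week three, try conjugation from E. coli S17-1, which is less sensitive to restriction but needs an oriT on the vector. Alternatively, a nanopore genome, often $100 to $200, can identify restriction motifs to remove. Request the donor and vector now so that shipping doesn't eat your six weeks.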